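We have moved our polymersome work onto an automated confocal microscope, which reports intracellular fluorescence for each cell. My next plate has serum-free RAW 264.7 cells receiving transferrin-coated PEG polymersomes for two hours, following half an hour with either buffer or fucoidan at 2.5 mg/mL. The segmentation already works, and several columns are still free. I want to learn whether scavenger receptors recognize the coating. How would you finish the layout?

Fill those columns with uncoated polymersomes, with and without fucoidan. At this dose, fucoidan drives extra uptake of protein-free polymersomes in these cells, which can obscure blockade whichever instrument you use.

For each particle type and biological replicate, divide background-subtracted median intensity with fucoidan by that with buffer. Compare the responses through the coating-by-fucoidan interaction on log intensity. Against a rising uncoated signal, a falling coated signal supports recognition, a flat one may hide blockade, and an equal rise offers no evidence for recognition.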